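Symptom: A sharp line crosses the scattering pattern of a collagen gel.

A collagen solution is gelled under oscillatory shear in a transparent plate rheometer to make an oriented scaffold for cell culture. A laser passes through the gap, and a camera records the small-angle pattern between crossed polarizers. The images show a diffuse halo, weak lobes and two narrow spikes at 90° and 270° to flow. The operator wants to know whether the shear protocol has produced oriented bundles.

A rheometer with nothing in it can produce narrow spikes in these same directions, and they can come and go as the plate turns. Crossed polarizers do not necessarily remove them. The pattern alone therefore cannot demonstrate oriented bundles. Dust is a possible but unconfirmed cause, and the evidence for the effect is limited, so test your own instrument.

**Diagnosis.** Unload the gel, leaving the beam position, polarizers, exposure and gain unchanged. Take an image, turn the lower plate, and take another, continuing through several positions around the circle. Do the same with the upper plate if possible. Do not stop at the first dark image, which clears only the patch of glass then in the beam.

**Remedy.** If any empty image shows spikes, clean the optics or select a clear plate position, then measure a fresh gel. Cover persistent artifacts with sector masks sized from the empty images. Use identical masks for all gels being compared, and treat covered pixels as missing, since zeros would create false dips. Avoid subtracting a single background, which may belong to the wrong plate angle.

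**Analysis.** Convert distance r from the beam center to q = (4π/λ)sin(θ/2), where θ = arctan(r/L), λ is the laser wavelength and L is the sample-to-screen distance. Plot intensity against azimuth within a fixed q band that avoids the beam stop and resolves the lobes. Quote angles only if every peak is reproducible, opposite peaks are roughly 180° apart, and slightly different mask widths leave them stable. Hidden peaks are unresolved and may still exist.

**Reporting.** Give the control, artifacts and masks in the caption. Without a control, describe the spikes' origin as undetermined. Spikes that appear in no empty image, persist after cleaning and reloading, and respond reproducibly to shear should stay in the analysis. They support micron-scale orientation, while fibril alignment needs separate evidence such as birefringence.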